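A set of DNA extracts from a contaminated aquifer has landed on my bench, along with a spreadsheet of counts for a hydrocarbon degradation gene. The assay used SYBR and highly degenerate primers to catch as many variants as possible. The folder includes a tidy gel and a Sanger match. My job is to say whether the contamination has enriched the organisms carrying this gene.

My first instinct is to call the numbers conservative, but what actually produced the fluorescence? Any double-stranded product did. Unrelated fragments of similar length would sit in the same band, and many rare ones could disappear beneath a readable Sanger trace. Most of the distinct sequences might be something else.

So I need two things above all: uncontaminated samples from this aquifer, and deep sequencing of products from high, low and background samples. I will put adapters on every primer and keep the original proportions.

After merging and filtering, I will cluster at about 97%, search a general nucleotide database, and check candidates in a reference tree. Then I can calculate each sample's f, target reads divided by all filtered reads, with unresolved reads counted first as target and then as non-target.

Does apparent abundance times f still exceed background treated likewise? That is only a sensitivity check, since reamplification changes proportions. If it fails, or f is low, I will redesign around confirmed local sequences. Until then, my column heading reads "apparent copies, possibly inflated".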